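Someone examining a mouse brain one day after injecting β-galactosidase into its ventricles might wrongly declare delivery to neurons a failure. Cultured cells take up this enzyme within hours, yet here it stains mainly around vessels. Hippocampal neurons become positive a day later, possibly because movement through tissue is slow.

In general, a waiting period learned in an easy system can expire before a harder one responds.

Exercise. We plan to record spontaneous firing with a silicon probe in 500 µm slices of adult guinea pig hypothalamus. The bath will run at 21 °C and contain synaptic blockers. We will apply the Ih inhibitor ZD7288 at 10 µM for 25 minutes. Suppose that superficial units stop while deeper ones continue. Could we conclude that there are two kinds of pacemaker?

Solution. Targets of unequal accessibility share one deadline, so a difference in speed can masquerade as a difference in kind. Superficial units resemble the cultured cells, and deep units the hippocampal neurons. The supposed second kind of pacemaker might just be incompletely blocked.

In thick adult spinal slices at room temperature, this dose can take 70–90 minutes to block Ih almost entirely, probably owing partly to slow penetration. Hypothalamus needs its own check. Voltage-clamp deep neurons at the planned temperature and flow, plot 1 − I(t)/I(baseline), and pick a time when it plateaus near one. Provisionally, expose for 90 minutes and classify units from the last five, alongside vehicle recordings of equal length.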